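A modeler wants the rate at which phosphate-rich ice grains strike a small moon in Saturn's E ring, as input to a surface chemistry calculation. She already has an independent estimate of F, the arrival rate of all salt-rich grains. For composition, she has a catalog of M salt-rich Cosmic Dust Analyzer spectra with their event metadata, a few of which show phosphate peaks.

Multiplying F by the catalog's phosphate fraction probably runs low. Recordings triggered by Na⁺ omit that line, so phosphate grains apparently escape the class, while clusters keep chlorides and carbonates in.

Let p be the true, small share and f the impact-triggered share, assumed equal across subtypes. Only k ≈ pfM phosphate spectra survive. Hence p ≈ k/N, counting only the N = fM impact-triggered spectra, and the rate is Fk/N. With f just over one-third, it nearly triples.

Evidence is sparse, so check by cropping impact-triggered spectra past Na⁺ and reclassifying.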